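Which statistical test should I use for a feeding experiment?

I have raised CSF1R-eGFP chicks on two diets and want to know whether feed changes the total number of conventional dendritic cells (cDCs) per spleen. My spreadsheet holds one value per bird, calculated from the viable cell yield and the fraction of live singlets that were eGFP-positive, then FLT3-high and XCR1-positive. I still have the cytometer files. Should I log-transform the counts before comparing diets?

Best answer: Recalculate the counts before choosing a transformation. Around 20% of splenic cDCs are eGFP-low or negative, although they carry as much surface CSF1R as the others, so your spreadsheet omits them. If that share varies with diet, a shift in reporter expression could look like a change in cell number.

Reopen the files, plot FLT3 against XCR1 for every live singlet, and multiply the FLT3-high XCR1-positive fraction by viable yield. Report eGFP status separately. Don't simply scale up the old values, as the 20% is only loosely established. Then compare diets.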